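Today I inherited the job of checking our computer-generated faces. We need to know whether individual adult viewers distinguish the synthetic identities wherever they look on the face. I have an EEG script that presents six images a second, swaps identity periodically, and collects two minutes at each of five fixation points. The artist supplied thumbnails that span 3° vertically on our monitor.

First I will have the faces rendered at 6.7° or taller, since detection flattens out around there. Even with real photographs, 3° weakens the identity signal until only about a seventh of adults pass at all five points in recordings this short, and where they look may still matter. Using thumbnails could make me reject perfectly good artwork. Should we cut back to one point, just under the nasion is a sensible, though unproven, compromise. Synthetic faces may behave differently, so I will pilot the larger renders before judging the set.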